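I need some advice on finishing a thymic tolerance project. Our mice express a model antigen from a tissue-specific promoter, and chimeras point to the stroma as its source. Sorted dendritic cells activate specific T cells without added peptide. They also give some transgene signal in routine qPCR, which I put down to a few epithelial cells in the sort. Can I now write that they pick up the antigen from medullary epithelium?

That sentence would label the antigen as acquired when the dendritic cells might be making it. Calling them producers would be premature too, because routine cDNA can include antisense RNA. Chimeras and promoters cannot decide the matter. With the same promoter, RIP-OVAhi gives thymic signal only in mature medullary epithelium, while RIP-mOVA gives it across antigen-presenting subsets, possibly through antisense transcription.

Test your carryover idea by surveying all relevant subsets alongside nontransgenic controls. Scale the transgene and an epithelial marker to mature medullary epithelium using 2^(−ΔΔCt). If the transgene greatly exceeds the marker, stray epithelium is an unlikely explanation.

Then do the deciding experiment. Divide each RNA among three reverse transcriptions containing the reverse primer, the forward primer or no primer. These measure sense (S), antisense (A) and self-priming, respectively. Use tagged primers if self-priming is high. Read copies from standard curves, remove background, and report S and S/(S+A). This safeguard needs local validation, so compare it with in situ hybridization for sense RNA and cell markers.

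Write your sentence only if the presenting cells lack sense transcript.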